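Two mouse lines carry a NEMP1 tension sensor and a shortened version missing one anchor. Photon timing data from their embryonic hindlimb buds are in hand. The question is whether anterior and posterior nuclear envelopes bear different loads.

Recorded photons mix donor emission with fast probable autofluorescence, so estimate the fast lifetime field-wide, fix it per nucleus, and keep only the slow lifetime.

Load separates the fluorophores, reducing FRET, so anchorless controls usually read shorter. Yet truncation may change more than load, and limited evidence shows reversed ordering at embryonic mouse nuclear envelopes. Subtraction therefore needs justification. Compare means, verify matching localisation and a regionally steady control, and confirm that donor-only reads longest. Show that Rho-kinase inhibition shortens the sensor's lifetime, then compare that sensor between regions across embryos.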